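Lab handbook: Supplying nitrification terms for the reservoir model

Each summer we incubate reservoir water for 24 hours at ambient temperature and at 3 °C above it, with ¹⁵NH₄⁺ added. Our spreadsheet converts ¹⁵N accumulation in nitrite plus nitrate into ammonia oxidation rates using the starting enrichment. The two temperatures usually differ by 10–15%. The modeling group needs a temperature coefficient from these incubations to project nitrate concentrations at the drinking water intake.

1. Hold back the coefficient until the rates are checked. Regenerated ammonium dilutes the label, and warming can change how fast. That alone can create a 10–15% difference, even with close replicates and straight time courses.
2. Measure ammonium's ¹⁵N fraction, F, at four times, including zero, at both temperatures. Divide ¹⁵N accumulation per hour by time-averaged F, because this is the labeling the oxidizers experienced.
3. If F cannot be measured, pair the bottles at each temperature: 1 µM ¹⁵NH₄⁺ plus 1 µM unlabeled nitrite, and the same additions with the labels swapped. Nitrite-labeled bottles give rates independent of ammonium labeling.
4. Follow concentrations and ¹⁵N fractions of nitrite and nitrate, removing nitrite with sulfamic acid before nitrate analysis. With f as nitrite's mean ¹⁵N fraction, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. Confirm that label leaving nitrite reaches nitrate, since other sources and sinks are assumed absent.
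5. Calculate Q₁₀ = (warm rate/ambient rate)^(10/3) from checked rates only, because the exponent magnifies any bias.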